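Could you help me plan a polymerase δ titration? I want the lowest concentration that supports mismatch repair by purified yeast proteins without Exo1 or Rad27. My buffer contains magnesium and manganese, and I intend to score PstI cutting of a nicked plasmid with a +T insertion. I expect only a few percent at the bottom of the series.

Switch to a cytosine-cytosine mispair, because +T could give that much signal without repair. PstI nicks the unrepaired site, and a close nick on the other strand, likely Mlh1-Pms1's work, breaks the DNA. Cytosine-cytosine is less susceptible.

Include a zero-polymerase tube containing everything else. For every lane, calculate 100 × fragments / (fragments + full-length linear DNA).

Check mispair dependence using Msh2-Msh6(F337A), which binds mispairs poorly but still restrains strand displacement. Leaving Msh2-Msh6 out can increase displacement, so don't subtract that reading. Choose the lowest concentration that clearly exceeds both the zero-polymerase and matching F337A tubes.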